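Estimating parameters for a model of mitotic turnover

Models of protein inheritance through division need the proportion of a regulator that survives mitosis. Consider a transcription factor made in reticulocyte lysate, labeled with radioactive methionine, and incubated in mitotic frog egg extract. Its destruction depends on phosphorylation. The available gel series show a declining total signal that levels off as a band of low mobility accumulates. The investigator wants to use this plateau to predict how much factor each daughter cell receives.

First measure the plateau again with dephosphorylated substrate alongside the original preparation. Divide one translation, and incubate half with agarose-bound alkaline phosphatase for 30 minutes at 37°C, titrated to yield only the fastest band. Spin both halves through desalting columns. This removes the beads, whereas a soluble enzyme would travel into the assay. Dilute each tenfold into the same extract at 25°C, matching label and lysate content, and sample for an hour. Survival is the combined intensity of every form divided by that at time zero.

The comparison matters because reticulocyte kinases can modify a protein as it is made. Where intermediate phosphorylation signals destruction and further phosphorylation blocks it, premodified molecules reach safety sooner. The plateau then partly records the substrate's preparation, and the model overpredicts inheritance.

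A later upper band and a lower plateau after treatment reveal this bias. In that case, fit the treated curves across several extracts. Matching curves justify the original data. The supporting evidence concerns a single protein, and protection within cells remains unproven, so test the prediction in cells.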